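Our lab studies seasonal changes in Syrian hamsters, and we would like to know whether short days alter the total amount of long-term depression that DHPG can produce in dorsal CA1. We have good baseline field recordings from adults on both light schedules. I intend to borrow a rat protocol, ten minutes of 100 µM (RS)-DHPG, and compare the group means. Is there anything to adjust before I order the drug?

Order enough for millimolar applications. Even in adult rats, that protocol reaches only about half the maximum. The dorsal EC50 is around 120 µM, so approaching the plateau takes about 1 mM. At 100 µM, a seasonal shift in sensitivity could pass for a change in capacity. These estimates are provisional and may not transfer to hamsters, so measure your own curves.

For each light schedule, assign separate slices to vehicle and 0.01, 0.03, 0.1, 0.3, 1 and 3 mM. Budget 3.7 mg per 20 mL at 1 mM, dissolve it freshly in saline and check the pH.

Express depression as the percentage fall in the gradient of EPSP slope against fibre volley amplitude, 40 minutes into washout. Fit Hill curves with free slopes, then use extra sum-of-squares F tests on the maxima and EC50 values separately. Trust a maximum only when it is well constrained and 3 mM adds little to 1 mM. Since selectivity there is unverified, also check fibre volley stability and blockade by mGlu1 and mGlu5 antagonists together.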